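A plant biologist would naturally assume that a protein with intact targeting information ends up where it belongs. Yet in isolated leaf cells kept dark, one meant for the chloroplast's internal membranes can stop short, probably because insertion requires a gradient built by light. An address alone doesn't ensure delivery.

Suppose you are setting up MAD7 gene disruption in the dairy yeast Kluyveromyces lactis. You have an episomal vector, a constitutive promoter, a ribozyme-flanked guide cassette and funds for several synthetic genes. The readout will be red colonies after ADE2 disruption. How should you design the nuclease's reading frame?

This protein also works across a boundary from where it is made, and passage depends on cargo and host as well as signal. MAD7 left outside the nucleus would resemble the stalled chloroplast protein, and be written off as a weak nuclease. Here, though, the thing to adjust is the construct.

In Komagataella phaffii, MAD7 can edit over tenfold better with that yeast's Set7 nuclear localization signal than with the SV40 signal used for Cas9, though whether it improves import or instead avoids a toxic excess in the nucleus is unknown. Host codon optimization can make matters worse. Neither effect is established for K. lactis, so compare:

1. Obtain several coding sequences, including human-codon versions.
2. Build each with one C-terminal Set7 signal and, separately, with SV40.
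3. Test two guides, keeping the promoter constant.
4. Score 40–70 random transformants per construct, noting low yields as possible toxicity.
5. Validate the best combination of signal and coding sequence at other loci.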